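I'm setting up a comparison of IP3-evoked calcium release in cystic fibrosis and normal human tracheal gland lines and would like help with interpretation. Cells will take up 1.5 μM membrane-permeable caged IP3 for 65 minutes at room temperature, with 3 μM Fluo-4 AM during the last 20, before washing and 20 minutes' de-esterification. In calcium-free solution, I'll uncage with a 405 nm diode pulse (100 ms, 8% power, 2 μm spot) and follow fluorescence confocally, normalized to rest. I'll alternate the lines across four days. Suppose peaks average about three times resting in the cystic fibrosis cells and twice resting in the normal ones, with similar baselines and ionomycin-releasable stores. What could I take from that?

You could conclude that the cystic fibrosis line gives a larger IP3-evoked calcium signal from its internal stores, provided the difference holds across your four days. The rise above rest is about twice as large, with a ΔF/F0 of 2 against 1, although Fluo-4 is nonlinear, so that need not mean exactly twice the calcium.

Uncaging bypasses surface receptors and phospholipase C, which places the difference downstream of IP3 production. Calcium-free solution excludes influx as the source. Similar baselines mean that normalisation is not creating the gap, and similar ionomycin responses argue against the cystic fibrosis cells simply holding more calcium. Identical loading and flashes, with the lines alternated, make this a fair comparison.

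The natural interpretation is more effective release through IP3 receptors, perhaps from their number, sensitivity or the arrangement of the ER, though peak height also reflects buffering and clearance. Report it as a difference between these two lines, since attributing it to CFTR itself would take correction of the mutation in the same background.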